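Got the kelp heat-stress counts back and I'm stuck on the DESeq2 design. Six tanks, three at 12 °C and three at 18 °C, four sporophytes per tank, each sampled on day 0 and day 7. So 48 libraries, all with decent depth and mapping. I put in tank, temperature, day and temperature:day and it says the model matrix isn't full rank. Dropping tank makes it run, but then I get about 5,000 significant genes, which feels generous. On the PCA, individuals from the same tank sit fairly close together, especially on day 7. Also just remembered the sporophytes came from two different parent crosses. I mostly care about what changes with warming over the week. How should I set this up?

I'd sum the four sporophytes' raw counts within each tank and day, giving 12 samples. Tanks are your true replicates, and each has only one temperature, hence the rank error. Dropping tank treats tankmates as independent, which probably inflates your 5,000 genes.

Make tank and day factors, add a numeric variable, warm7, that is 1 for 18 °C on day 7 and 0 otherwise, and fit `~ tank + day + warm7`. Then `results(dds, name = "warm7")` gives the change over the week in warm tanks beyond that in controls. Tank absorbs baseline differences, so temperature needs no separate term. Keep genes with at least 10 counts in three samples, and use an FDR of 0.05.

Before summing, tabulate cross against tank and colour your PCA by it. Because you resampled the same individuals, baseline cross differences largely cancel. However, if each temperature got a different cross, you can't separate warming from cross differences in response.

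If crosses are mixed within tanks and you want to compare their responses, keep all 48 libraries and use dream from variancePartition, with `~ cross*temperature*day + (1|tank) + (1|tank:day) + (1|individual)` and unique individual IDs.

With three tanks per treatment, expect a shorter list. If it's very short, run gene set enrichment on all genes ranked by the Wald statistic.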